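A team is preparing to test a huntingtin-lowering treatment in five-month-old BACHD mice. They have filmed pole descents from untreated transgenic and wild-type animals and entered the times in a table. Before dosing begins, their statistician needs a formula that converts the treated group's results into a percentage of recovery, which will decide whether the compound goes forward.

Total time equals waiting plus turning plus distance divided by speed. Impairment might prolong waiting or, through sliding, raise speed, so the net direction depends on model, age and task. Despite rotarod deficits, BACHD mice aged 2 to 12 months and young N171-82Q mice can finish first.

Rewarding shorter times could therefore reward harm. With untreated, treated and wild-type means U, T and W, the gap is W − U, giving recovery = 100(T − U)/(W − U). Accept slowing as recovery only if slides and falls also decline. Laboratories disagree, so confirm the gap's sign in your own animals.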